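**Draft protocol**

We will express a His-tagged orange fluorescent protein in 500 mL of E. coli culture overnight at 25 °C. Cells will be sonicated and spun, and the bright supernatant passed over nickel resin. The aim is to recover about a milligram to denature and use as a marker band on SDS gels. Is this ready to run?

**Comments**

Keeping whatever stays in suspension can collect several forms of a substance, which inflates any estimate of one form. Sonication can disperse bright aggregates and make a fluorescent protein seem soluble. A solubility study would call for mild detergent and, given conflicting reports, a check of both methods.

You only need to recover protein, however, and sonication suits that purpose. Anything that was aggregated will be denatured with the rest. Proceed as drafted:

1. Resuspend the cells in binding buffer and sonicate in short bursts on ice.
2. Spin, load the supernatant on the resin, wash, and elute with imidazole.
3. Measure the protein, heat it in SDS sample buffer, and freeze aliquots.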